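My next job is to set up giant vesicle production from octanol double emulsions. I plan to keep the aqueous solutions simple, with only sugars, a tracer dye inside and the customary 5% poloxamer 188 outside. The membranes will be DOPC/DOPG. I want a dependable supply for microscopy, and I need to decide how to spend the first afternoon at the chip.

I should compare small batches at 5% and 0.1% w/v, adding poloxamer identically and counting oil-free, dye-filled vesicles apart from capped ones. Without glycerol, 5% batches can burst even while the oil separates convincingly. Labs get different results, so I need my own counts.

If only 5% bursts, I'll adopt the complete salt-free 0.1% recipe, adding no poloxamer downstream. For stalled separation in roughly 16 µm droplets, slower confined flow (about 1 mm/s), more lipid or more DOPG helps. Spinning rescues some samples, so I'll give stubborn caps one minute at 2,000 × g.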